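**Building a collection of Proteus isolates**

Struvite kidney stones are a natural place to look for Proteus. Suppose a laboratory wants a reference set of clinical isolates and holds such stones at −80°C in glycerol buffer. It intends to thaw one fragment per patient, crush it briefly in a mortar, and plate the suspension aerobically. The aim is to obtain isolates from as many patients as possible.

Brief crushing wastes isolates. Across organisms, it leaves undetected about a fourth of the thawed kidney stones that culture positive after bead beating, though the share for Proteus alone could differ. Gram-negative bacteria are among those missed, and a heavy load is no protection.

Transfer each fragment to a metal-bead tube containing 1 mL of sterile 30% glycerol in phosphate-buffered saline. Beat for a single 15-second cycle, plate on blood and MacConkey agar, and identify even scanty growth. Prepare the whole collection this way, and revisit any stone judged negative after crushing alone.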